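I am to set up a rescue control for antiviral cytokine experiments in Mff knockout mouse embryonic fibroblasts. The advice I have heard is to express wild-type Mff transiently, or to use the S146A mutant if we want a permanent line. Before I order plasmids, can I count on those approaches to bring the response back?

Yes, both restore IFN-β induction in these cells. Heavy S146 phosphorylation is what can disable a stable wild-type add-back. Transient Mff is only partly phosphorylated, and S146A cannot be phosphorylated there. The mutant does leave differences, giving no obvious fission and weakening suppression by oligomycin.

To accept my own preparation, I need more than a band or a change in mitochondrial shape. I'll measure IFN-β mRNA induction 8 h after transfecting poly(I:C), looking for a clear recovery from empty-vector knockout levels toward wild type. Nothing here demands a permanent line, so I'm ordering wild-type plasmid for transient use.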